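Dear student,

Blot isolated mitochondria from flies lacking parkin, and you might hastily decide that they carry little of the damage mark phospho-ubiquitin. Whole-fly extracts contain plenty. The swollen, disrupted mitochondria that bear it are probably lost during the isolation spins.

Similarly, mouse intestine cultured overnight can seem to ignore a stimulus. Its villi, the tiny projections of its lining, fall into the medium and can take the whole detectable response with them. In each case, the portion analysed lacks a distinctive part of the original. Now consider your proposal.

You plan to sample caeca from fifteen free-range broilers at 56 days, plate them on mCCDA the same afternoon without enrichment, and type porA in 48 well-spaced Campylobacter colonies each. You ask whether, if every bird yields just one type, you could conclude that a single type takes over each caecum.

You too would be judging a whole by its conveniently collected part. The spaced colonies are your mitochondrial pellet, while other types may stay on the agar like villi in the medium, possibly because they spread. You could infer a takeover in a thoroughly mixed gut.

Even 48 matching picks cannot establish dominance or bound the other types, in the bird or on the plate. Co-dominant types often grow there unpicked. Please freeze a portion of each mixed sample, and harvest everything on its plate once you have your isolates. Deep-sequence porA amplicons from the two separately, using the frozen portion for proportions and the sweep for what can be cultured.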